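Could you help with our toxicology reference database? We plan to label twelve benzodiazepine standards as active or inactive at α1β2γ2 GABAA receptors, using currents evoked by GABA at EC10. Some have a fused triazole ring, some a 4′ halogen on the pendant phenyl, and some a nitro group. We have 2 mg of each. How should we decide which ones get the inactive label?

Your label would describe everything a molecule does at the receptor, while the recording gives only the balance. When contributions move differently, their sum understates them and can even stand still. Lipid analysts meet this when a fatty acid restores labelling of one lipid class in mutant cells but leaves another unchanged: adding the classes makes the recovery look modest.

Your contributions may actually oppose each other. Potentiation at the classical benzodiazepine site can apparently be offset by inhibition at an unidentified site, so a compound with two actions could enter the database as having none. On sparse evidence, your 4′-halogenated standards are the likeliest cases.

Give every flat or inhibitory standard a full curve, about 1–3000 nM, with and without 3 µM flumazenil to block the classical site. Pre-apply the drugs, verify the block against diazepam, and correct for rundown with time-matched controls. Express the blocked curve relative to GABA plus flumazenil, using at least four independent experiments. If a previously flat curve now descends to a plateau whose confidence interval excludes 1, enter "no net modulation alone; inhibition unmasked by flumazenil". Reserve "no detectable modulation under these conditions" for standards with two flat curves.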